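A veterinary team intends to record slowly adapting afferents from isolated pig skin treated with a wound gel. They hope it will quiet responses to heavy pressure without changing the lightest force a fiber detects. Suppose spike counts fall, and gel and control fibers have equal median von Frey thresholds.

Those equal medians come from a few fixed forces.

**Do they establish unchanged sensitivity?** No. Medians can tie despite different thresholds, so assume that risk in pigs too.

**What should the team measure?** They should record first-spike force on a continuous ramp, starting with 0–100 mN over 10 seconds. This advice draws on limited work in mouse glabrous skin, where ramps detect threshold increases.

**What should they claim?** They should report reduced firing, adding that threshold is preserved only if the ramp's gel-minus-control confidence interval excludes a meaningful shift.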